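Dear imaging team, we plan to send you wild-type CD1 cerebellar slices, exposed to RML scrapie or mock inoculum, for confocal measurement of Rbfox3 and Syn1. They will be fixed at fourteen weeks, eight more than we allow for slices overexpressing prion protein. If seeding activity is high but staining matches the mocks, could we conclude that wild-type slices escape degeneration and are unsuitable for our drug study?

Dear colleagues, you would be declaring tissue incapable of a response after one look, with the wait judged from a faster relative. Anything that merely lags will fail such a test. Cancer lines can seem resistant to an MTAP enzyme inhibitor at six days and prove sensitive at twelve, possibly after temporary compensation.

Your slices would be in the position of those lines. Normal staining on day 98 is expected, and you would risk discarding a usable model.

Wild-type cultures roughly track the infected mouse. Their prion burden stops climbing around day 77, but measurable neuronal and synaptic loss waits until about day 140. Those figures have little replication, so please include untreated infected slices and mocks at each harvest. Well-kept slices survive 24 weeks. Book imaging for days 140 and 168, put most of your replicates there, and assess the drug at day 168, provided that the untreated infected group has lost signal.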